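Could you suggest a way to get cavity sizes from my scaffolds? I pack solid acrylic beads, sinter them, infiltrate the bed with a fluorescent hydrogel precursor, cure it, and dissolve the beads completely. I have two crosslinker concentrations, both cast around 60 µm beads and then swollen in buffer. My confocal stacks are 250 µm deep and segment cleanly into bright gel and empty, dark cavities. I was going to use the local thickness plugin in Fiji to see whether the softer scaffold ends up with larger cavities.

Go ahead with local thickness. It reads too small when labelled material sits inside the pores, as can happen when a liquid blend coarsens and traps droplets of matrix. The software then measures to the droplets, and you have to count them as pore space or measure by hand. Your cavities were occupied by solid beads while the gel cured, so no precursor could be trapped inside them, and you need neither remedy.

Start from masks made after compensating for signal loss with depth. Set the voxel calibration and resample to equal spacing along all three axes, as the plugin assumes cubic voxels. Select the dark phase and run the calculation in 3D, with identical settings for both scaffolds. Average the map over the cavity voxels, convert to micrometres, and call the result a volume-weighted mean diameter.

Your stacks are about four bead diameters deep, which leaves room for whole cavities. Compare the two concentrations across separately cast scaffolds, and read a consistent gap as a real difference in cavity size.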